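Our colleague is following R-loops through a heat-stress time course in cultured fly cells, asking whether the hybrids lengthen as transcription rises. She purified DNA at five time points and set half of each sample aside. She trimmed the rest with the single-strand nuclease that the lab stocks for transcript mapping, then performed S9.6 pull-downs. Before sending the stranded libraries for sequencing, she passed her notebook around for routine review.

The stock enzyme is S1, which makes these libraries unreliable for measuring length. S1 can put edges in the wrong place and weaken enrichment at real peaks, and nothing guarantees that these errors cancel between time points. She should incubate the reserved DNA overnight at 37 °C with 5 U of mung bean nuclease in 100 µl, then purify, shear and repeat the pull-downs. That treatment clears the unpaired strand and severs the junctions, yet the hybrids mostly survive. Titrating around 5 U will show which dose tightens her peaks without losing known ones.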